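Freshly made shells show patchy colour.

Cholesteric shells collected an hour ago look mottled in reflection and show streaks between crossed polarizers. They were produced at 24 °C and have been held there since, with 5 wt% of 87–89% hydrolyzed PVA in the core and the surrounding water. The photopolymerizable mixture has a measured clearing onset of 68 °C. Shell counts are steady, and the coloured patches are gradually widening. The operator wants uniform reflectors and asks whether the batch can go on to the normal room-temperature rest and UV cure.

Keep the batch, anneal it at room temperature, and cure it as planned. Flow during production leaves defects in the cholesteric layer, and widening patches show that the helices are settling into radial alignment.

A different response is needed when shells have been heated into the isotropic phase. On the way back, those protected by 5 wt% of 80–89% hydrolyzed PVA are liable to rupture within seconds. A grade of at least 98% is the remedy for that breakage, although the survivors carry an irregular fan texture that is very slow to heal.

This batch has spent its life at 24 °C, some 44 K below clearing. It has made no such return, and there is no reason to replace its stabilizer. It is also well outside the last few kelvin below clearing, where this PVA permits focal conic domains.

Finish the preparation in the ordinary way.

1. Close the vial so that evaporation does not concentrate the outer solution.
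2. Wrap it in foil to prevent stray light from fixing the defects in place.
3. Leave it undisturbed at room temperature. Do not try to erase the streaks by clearing the shells, since that would introduce both the rupture risk and the fan texture.
4. Examine a small aliquot daily, filtering out wavelengths that activate the photoinitiator. Annealing can take hours to days, depending on the mixture and shell thickness.
5. When the streaks have faded and the central reflection is even, cure a test portion with the established exposure, keeping it near room temperature under the lamp.
6. Check that the cured shells are whole and uniformly reflective, then cure the remainder.

If the test portion retains streaks, give the uncured stock more time, because polymerization preserves whatever texture is present.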